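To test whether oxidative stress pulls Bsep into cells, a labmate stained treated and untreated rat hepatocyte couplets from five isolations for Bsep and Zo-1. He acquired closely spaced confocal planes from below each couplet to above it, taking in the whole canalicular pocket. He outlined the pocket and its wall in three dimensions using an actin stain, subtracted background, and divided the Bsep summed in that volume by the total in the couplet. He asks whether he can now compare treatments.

Go ahead and compare the canalicular fractions as calculated. Average the couplets within each treatment and isolation, then make a paired comparison with the five isolations as replicates. A lower fraction in treated couplets supports a shift of Bsep into the cells.

Fractions of this kind become doubtful when they come from a line across one thin optical section. That section may happen to cross open lumen or microvilli, so a dark center need not mean that transporter has left. In that case, it is better to measure narrow windows on the tight-junction peaks against nearby cytoplasm.

Here, the stack covers the entire pocket. Microvilli missed by one plane are recorded in others, and all of them contribute to the sum. The result does not depend on where a single slice happened to fall, and restricting it to the junctions would throw away valid membrane signal.

The ordinary imaging checks still apply. He should confirm that no pixels are saturated, that acquisition settings match, and that the same outlining rule was used for both treatments.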